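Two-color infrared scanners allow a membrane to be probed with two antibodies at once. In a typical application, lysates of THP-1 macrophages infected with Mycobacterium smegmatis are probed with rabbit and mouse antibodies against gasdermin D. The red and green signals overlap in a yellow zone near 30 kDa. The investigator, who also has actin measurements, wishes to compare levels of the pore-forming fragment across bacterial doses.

Most users would take the overlap as confirmation and integrate the whole yellow zone. However, both antibodies can recognize a second gasdermin D fragment of nearly the same size, which doubles the reading if equally intense. Instead, include a lane of THP-1 cells treated with LPS and then nigericin, and run the gel until bands 1–2 kDa apart separate. Integrate only the band aligned with the fragment in that lane, and normalize it to actin. The match is expected to be the upper band, but the doublet is sparsely documented, so verify alignment on every membrane.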